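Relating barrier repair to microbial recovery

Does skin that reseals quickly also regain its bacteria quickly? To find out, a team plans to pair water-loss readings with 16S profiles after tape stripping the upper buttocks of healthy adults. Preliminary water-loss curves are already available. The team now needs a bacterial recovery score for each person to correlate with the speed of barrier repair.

Such a score requires a starting sample that contains bacteria. Skin stripped about 15 times has no detectable bacterial DNA, so scoring against it would largely correlate repair with background noise. Use 15 strips only for injury, preparing one patch for every follow-up. On the contralateral buttock, sample independent patches at 0, 5 and roughly 10 strips. Score recovery as weighted UniFrac distance to both the intact and the 10-strip sample. Reports are inconsistent across laboratories, so verify by qPCR beforehand that your deepest reference rises above negative controls.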